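Enzyme fusions are meant to reveal which proteins a bacterium delivers into host cells. I read that some proteins travel well only with the enzyme at one particular end, possibly because the other placement covers a signal or upsets folding. Good expression doesn't protect against a false negative.

Tags used to monitor peptide ring formation can likewise defeat their purpose. The enzyme ProcM can leave a FLAG-bearing peptide open while closing its HA counterpart, possibly owing to FLAG's charge. In each case, the handle added for detection suppresses the event being sought.

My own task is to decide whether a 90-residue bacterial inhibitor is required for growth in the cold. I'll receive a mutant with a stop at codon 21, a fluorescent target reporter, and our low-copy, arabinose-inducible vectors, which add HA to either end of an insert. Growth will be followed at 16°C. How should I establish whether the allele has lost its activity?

Using those vectors as they come would put a nine-residue handle on a twenty-residue peptide. Inhibition could then fail as delivery and cyclisation do, and I would take normal cold growth as proof that the protein is dispensable.

My reading suggests moving or exchanging the tag, but those remedies don't carry over. On the limited evidence of one inhibitor, a fragment can apparently be fully active when bare, yet crippled by different tags and at either end.

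I'll therefore leave HA out and compare the exact allele with wild type, empty vector and a nearly identical transcript lacking all in-frame starts. Retained activity is (null − mutant)/(null − wild type), using normalised fluorescence. Near zero supports loss, while near or above one means that activity survives. The cold-growth test will include a strain that makes no peptide at all.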